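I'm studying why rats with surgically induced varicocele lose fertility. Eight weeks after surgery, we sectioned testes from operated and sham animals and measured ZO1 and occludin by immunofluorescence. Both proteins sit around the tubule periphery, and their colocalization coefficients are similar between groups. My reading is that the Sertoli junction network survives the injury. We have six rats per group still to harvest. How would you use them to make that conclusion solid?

I would use them to see the network from the tubule surface, because more sections cannot settle this. Two proteins can stay together in disconnected scraps of junction. Sliced edge-on, those scraps resemble an intact belt and can give just as high a coefficient.

Begin with a sham rat, since these conditions come from mice and need checking in your species. Separate fresh tubules, give them 5 minutes in 1 mg/ml collagenase at room temperature, wash, and fix in 1% paraformaldehyde in PBS plus 2 mM CaCl₂ for 5 hours at 4°C. After permeabilizing and blocking, label ZO1, add WT1 to locate Sertoli nuclei, and mount the tubules whole. Proceed once sham tissue shows a connected mesh.

Then process both groups together. Record confocal stacks through the junctions closest to the coverslip and make maximum projections without the far wall, whose signal could bridge real gaps. Sample several regions to allow for stage differences.

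For each rat, divide the number of Sertoli cells with unbroken outlines by the number examined. This score is unvalidated, so show the images too, and note any germ cell loss, which may itself change the pattern.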